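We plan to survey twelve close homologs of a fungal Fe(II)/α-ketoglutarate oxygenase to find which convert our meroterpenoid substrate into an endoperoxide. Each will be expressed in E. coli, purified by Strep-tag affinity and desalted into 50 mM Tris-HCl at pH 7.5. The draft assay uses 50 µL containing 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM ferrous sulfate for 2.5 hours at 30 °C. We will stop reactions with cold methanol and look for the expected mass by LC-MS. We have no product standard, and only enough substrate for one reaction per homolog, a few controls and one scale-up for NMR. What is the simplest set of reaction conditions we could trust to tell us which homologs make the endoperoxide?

Our draft is a conventional oxygenase assay, so let's ask whether it could misreport this particular product. Cosubstrate is ample, with 2,500 µM ÷ 250 µM giving a tenfold excess. Strep purification avoids nickel carryover, and a small reaction with generous headspace should replenish its oxygen.

The bigger concern is product survival. Ferrous iron can cleave peroxide bonds, and ascorbate regenerates it. With 100 µM iron and 10 µM enzyme, at least 100 − 10 = 90 µM is outside the active sites. Over 2.5 hours, that could destroy an endoperoxide or rearrange it to an isomer with the same mass. We don't know that ours is so sensitive, but a no-enzyme control wouldn't tell us, because it contains no product.

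Could we omit iron or ascorbate? Purified homologs may be poorly loaded with metal, and ascorbate can sustain turnover, so either omission risks false negatives. Lowering iron to about the enzyme concentration is the better compromise. Shortening the incubation could miss slow homologs, but sampling the same reaction twice costs no extra substrate.

Mass alone also cannot distinguish an endoperoxide from a hydroperoxide or multiply hydroxylated isomer. Our single NMR sample must therefore anchor the chromatographic assignment.

We should run each homolog with 10 µM fresh ferrous sulfate, keeping the other concentrations, and quench half at 15 minutes and half at 2.5 hours. We would inject promptly from cold methanol and include no-enzyme and no-α-ketoglutarate controls. Then we would scale up the cleanest producer at its better time, extract promptly, establish the structure by NMR and accurate mass, and match the other homologs by retention time and fragmentation.

As one precaution, we should expose a little purified product to the enzyme-free assay mixture to test its survival. We can be fairly confident in positives that match the characterized product, while negatives will mean only that none was detected under these conditions.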